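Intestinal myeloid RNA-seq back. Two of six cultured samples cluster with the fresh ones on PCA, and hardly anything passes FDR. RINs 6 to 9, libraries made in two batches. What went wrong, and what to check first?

My first suspicion is sample identity or library batch. Two cultured samples sitting among the fresh ones would inflate the variance enough to explain the lack of hits, so this may well be recoverable.

Start by colouring the PCA by batch, RIN, donor and library size. If those two were prepared with the fresh samples, batch is likely. If they have the lowest RINs, check for 3' bias, high duplication and few detected genes.

Then check identity. Compare XIST and Y genes with donor sex, and match donors using SNPs from the reads. That won't catch a swap within a donor, so also look at dissociation genes such as FOS, JUN and HSPA1A, which should be higher in fresh digests. A fully fresh profile suggests mislabelling or a duplicated sample, while an intermediate one suggests mixing or a weak culture response. Check EPCAM, JCHAIN and COL1A1 for contaminating cells too, and read those two culture records.

Refit with donor and condition if the samples are paired, adding batch unless donor already accounts for it. If batch coincides with condition, no correction can separate them, so remake libraries together from leftover RNA.

Only relabel or exclude samples on independent evidence, and report the analysis with and without them. If nothing technical turns up, keep them and try ranked gene set testing, which can detect shifts that single genes miss.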